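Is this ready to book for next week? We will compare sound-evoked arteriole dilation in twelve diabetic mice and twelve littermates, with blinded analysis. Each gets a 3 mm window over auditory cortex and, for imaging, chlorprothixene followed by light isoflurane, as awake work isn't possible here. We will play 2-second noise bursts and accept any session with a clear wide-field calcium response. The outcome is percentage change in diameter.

Your acceptance test examines one tissue, while your outcome comes from another, and both are exposed to the sedative. When a drug affects the two unequally, sessions can pass quality control even though the response of interest has been switched off.

In this design, neurons supply the pass mark and arterioles supply the data. Chlorprothixene can severely reduce dilation with little visible change in wide-field calcium, and adding isoflurane can't be assumed to undo that. You could collect twenty-four acceptable sessions, find little dilation in either group, and wrongly report that diabetes makes no difference. Published experience is mixed, and a disease model needs its own pilot anyway, so book that first.

Remove chlorprothixene from the protocol. After a short induction, keep every mouse at about 1% isoflurane and wait until resting diameter stops drifting. At this dose the response is slower than in awake animals but is retained or enhanced. Weak responses in enlarged vessels would suggest too much gas, which is reported above about 1.5%. Use the pilot to fix the peak window and the interval between bursts, and record baseline diameter alongside percentage change. Release the full cohort when the littermate controls show dilation clearly greater than their fluctuations during silence.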